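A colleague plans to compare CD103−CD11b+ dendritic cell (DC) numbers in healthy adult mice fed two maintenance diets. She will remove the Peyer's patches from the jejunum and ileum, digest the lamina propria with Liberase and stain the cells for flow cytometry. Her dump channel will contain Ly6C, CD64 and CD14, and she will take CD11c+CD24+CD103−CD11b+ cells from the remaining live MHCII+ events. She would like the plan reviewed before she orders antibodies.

The point to examine is whether her exclusions remove macrophages while keeping DCs, and that depends on the tissue.

In healthy adult mouse colon, they would not do both. The CD64−CD24+CD103−CD11b+ gate there includes two CD14+ subsets alongside conventional DCs. One is CD26+ and behaves as a DC, while the other is CD26− and behaves as a macrophage despite lacking CD64, F4/80 and CD88. Excluding CD64 alone keeps those macrophages, and excluding CD14 discards those DCs. Colon samples therefore need CD14 and CD26 stained together so that the three populations can be counted separately.

Her samples are jejunum and ileum from healthy mice. Healthy small-intestinal lamina propria lacks both subsets, and its CD14+ antigen-presenting cells are all CD64+. Her CD14 antibody will thus remove no antigen-presenting cells that CD64 would have spared. She can work in the usual way:

1. Take the same intestinal segments from every mouse, remove the Peyer's patches and digest all samples alike.
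2. Stain with the planned panel and a viability dye, and add a known number of counting beads.
3. Gate live, single MHCII+ cells, and exclude those positive in the Ly6C, CD64 and CD14 channel.
4. Gate CD11c+CD24+ cells, plot CD103 against CD11b and take the CD103−CD11b+ population. Keep any CD103+ DC counts separate.
5. Multiply the gated events by the ratio of beads added to beads acquired, then divide by the fraction of the digest stained.
6. Compare the diets using one value per mouse for each segment.

She has no need to buy a CD26 antibody, free a detector for CD14 or subtract an allowance for hidden macrophages. Each of those would address populations that her tissue does not contain. The plan is sound, and she should order the panel as written.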